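A reagent that makes a living process visible can also change it, even in your controls.

Fluorescent beacons, used to count an engineered RNA in live cells, can raise its abundance, probably by stabilising it. A second counting method will agree with them, since it counts the same inflated pool.

Likewise, sensors for the membrane lipid PI3P tie up that lipid and scatter the cell's central recycling compartment. Cargo still leaves at the usual rate, so nothing seems wrong. Both changes emerge on comparison with probe-free cells.

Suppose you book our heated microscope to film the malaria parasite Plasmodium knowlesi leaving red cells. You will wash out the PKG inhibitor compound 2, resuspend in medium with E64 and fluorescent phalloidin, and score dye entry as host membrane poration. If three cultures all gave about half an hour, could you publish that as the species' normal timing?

Not yet, because every culture receives something that acts on the machinery being timed, and replicates reproduce a shared disturbance. E64, the protease inhibitor that stops the red cell bursting, corresponds to the probes. Continued poration reassures no more than continued cargo release does. Your half hour could be too long.

In P. falciparum, E64 can roughly double the time to vacuole rupture and poration, for unknown reasons, and may hide differences between lines. Laboratories disagree about this, and in your species it is only a suspicion. We ask you to split one washout into dishes with and without E64, start filming both within about four minutes, and compare vacuole rupture by differential interference contrast (DIC). Take your published times and recording window from the E64-free dish, keeping the other to show that poration occurs.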